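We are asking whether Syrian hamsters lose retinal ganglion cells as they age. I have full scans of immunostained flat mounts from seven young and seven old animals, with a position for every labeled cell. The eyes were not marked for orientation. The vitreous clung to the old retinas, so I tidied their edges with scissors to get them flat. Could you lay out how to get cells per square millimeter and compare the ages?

The scissors matter most here, because you used them on the old retinas. The edge holds relatively few ganglion cells, so trimming it raises the average density of what remains. Old animals could lose neurons and still appear to match young ones. Total counts err the other way, since discarded cells would look like age-related death. You need to count within a zone that survives in all fourteen mounts.

1. Calibrate the scans identically and find the center of each optic disc.
2. With age concealed, outline the usable tissue, leaving out relief cuts, holes and folds.
3. On each mount, measure from the disc to the nearest point of the outer margin, ignoring the sides of relief cuts. Call the smallest of these fourteen distances R.
4. Draw a circle of radius R around every disc. Without orientation marks you cannot match individual sectors, so this circle is a reasonable approximation to matched anatomy. Check that no mount has large gaps in the tissue inside it.
5. Count cells on usable tissue within the circle and divide by the area of that tissue. Do not use πR², which includes the empty wedges of the cuts.
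6. Compare ages using one density per hamster, and report the difference with a confidence interval.
7. Present whole-mount densities and mount areas as well. I cannot tell you how large the distortion is in hamsters, but you can see it by checking how far the age difference moves between the two analyses.

Inspect the margins for surviving ora serrata, since eye growth and fixation shrinkage also affect area and density, and the circle does not correct those. Finally, state R in your report. Any loss confined to retina beyond that distance would require new, complete mounts to detect.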